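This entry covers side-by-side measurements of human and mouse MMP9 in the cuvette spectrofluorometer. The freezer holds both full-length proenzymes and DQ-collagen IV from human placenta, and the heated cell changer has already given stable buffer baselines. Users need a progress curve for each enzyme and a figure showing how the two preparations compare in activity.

1. Write down the species of each enzyme and substrate, and obtain DQ-gelatin for the comparison. Although collagen IV is a classic MMP9 substrate, active mouse MMP9 reportedly leaves the human reagent undigested at 1 nM. Using cuvettes does not change that pairing.

2. Activate both proenzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35. Latent enzyme would read low on any substrate.

3. Record 30 minutes on 25 µg/ml DQ-gelatin, including a cuvette without enzyme. Both species cleave gelatin, so it gives each a fair test. Begin at 0.25 nM human and 1 nM mouse enzyme, which are convenient starting amounts and imply no activity ratio.

4. Dilute each enzyme until initial rate is proportional to concentration, then calculate (sample slope − blank slope) / enzyme concentration. Use these gelatin values for the figure, because dividing by concentration is valid only in that range.

5. If collagen curves are wanted, follow 1 nM enzyme with 25 µg/ml DQ-collagen IV for three hours at 37°C, exciting at 495 nm and reading at 515 nm. Include a blank, because you should expect the mouse curve to track it while the human curve climbs.

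6. Interpret a flat mouse curve using the other cuvettes. Human cleavage of the same lot clears the collagen, and mouse cleavage of gelatin clears the enzyme. If the mouse enzyme fails on gelatin too, investigate its activation or quality.

7. Run any later mouse inhibitor tests on gelatin or a quenched peptide, because inhibition cannot be measured without cleavage.

8. Limit your conclusion to these conditions. Evidence for the mouse negative is thin, so step 5 serves as your own check. Its cause is unknown, and it does not predict results with mouse collagen, more enzyme, or living tissue.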